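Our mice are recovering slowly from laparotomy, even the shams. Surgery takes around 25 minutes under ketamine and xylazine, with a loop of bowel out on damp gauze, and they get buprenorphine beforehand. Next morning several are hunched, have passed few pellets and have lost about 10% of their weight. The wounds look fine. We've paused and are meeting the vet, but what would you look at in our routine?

My best bet is postoperative ileus, made worse by cooling, dehydration and a long anaesthetic recovery. Affected shams point to the shared routine, which I'd review in this order:

- Check warmth and anaesthesia first. Ketamine and xylazine outlast your surgery, and xylazine slows the gut and promotes hypothermia. Ask about isoflurane at 1.5 to 2%, or reversal with atipamezole at about 1 mg/kg. Maintain 36.5 to 37.5°C rectally and provide warmth until they are active.
- Reduce bowel handling. Even gentle manipulation causes ileus, and damp gauze cools quickly. Keep the loop wet with warm saline, move it with wet swabs, avoid mesenteric traction and minimise its time outside.
- Replace fluid and encourage eating. Give about 0.5 ml of warm saline subcutaneously per 25 g mouse, and put wet chow or gel on the cage floor. Introduce it a few days beforehand so it is familiar, and avoid fasting.
- Review pain relief. Standard buprenorphine lasts roughly 4 to 8 hours, so one dose leaves the night uncovered, although it can also reduce appetite and motility. Discuss incisional bupivacaine and meloxicam at about 5 mg/kg once hydrated, if the study allows, with further opioid as needed.

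The quickest checks are temperature at closure, time to walking and grimace scores. Cold, slow wakers implicate anaesthesia and warming. Improvement within an hour of analgesia suggests pain, while distension and scant pellets despite analgesia suggest ileus.

Bring doses, timings and weights to the meeting, and propose a small pilot with these changes. If problems persist, comparing anaesthesia and drugs alone, laparotomy alone and exteriorisation should isolate the step.

Any mice still hunched need the vet today, urgently if they are cold, distended or still losing weight. Have any that die or are euthanised examined for twisted or injured bowel and peritonitis, which a tidy wound doesn't exclude.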